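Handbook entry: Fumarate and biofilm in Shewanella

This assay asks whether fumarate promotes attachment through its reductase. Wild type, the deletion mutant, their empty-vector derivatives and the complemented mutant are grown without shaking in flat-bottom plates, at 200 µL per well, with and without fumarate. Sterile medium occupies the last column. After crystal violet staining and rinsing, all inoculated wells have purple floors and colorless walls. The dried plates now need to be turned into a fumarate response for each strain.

Extract each well whole. Totals can mislead when a heavy ring at the air–liquid line, which an empty vector can enlarge, swamps a change on the floor. These walls are colorless in every strain and condition, so the total already measures the floor film. Separate extractions would only add handling error.

1. Add 250 µL of 30% acetic acid to every well, because equal volumes make the readings comparable.
2. Cover the plate for 15 minutes, so that the dye dissolves with little evaporation.
3. Mix and move 100 µL to a clean plate, which gives every sample the same path length.
4. Read at 590 nm. Dilute anything above the reader's linear range, since saturation shrinks differences.
5. Subtract the identically processed sterile wells to remove background staining, and correct for any dilution.
6. Divide each strain's fumarate value by its untreated value, and compare these ratios across independent cultures. The plasmid-free pair tests the gene's role, while the complemented mutant and its empty-vector counterpart test rescue.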